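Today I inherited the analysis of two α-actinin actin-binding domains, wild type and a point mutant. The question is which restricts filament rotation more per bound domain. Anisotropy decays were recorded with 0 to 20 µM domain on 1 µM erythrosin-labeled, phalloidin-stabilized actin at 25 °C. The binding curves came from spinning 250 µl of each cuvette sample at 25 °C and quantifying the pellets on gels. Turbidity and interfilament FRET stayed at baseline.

The pellets came from the cuvette samples themselves, so binding and motion were measured on the same material. Occupancy becomes doubtful when constants fitted at one actin concentration are used to predict binding at another, because they can fail to carry over for an individual construct. Here both domains were measured at the working concentration, with identical label, stabilizer, buffer and temperature, at every titration point. I can use the binding data as they stand, with no further spins.

I will take v as moles of bound domain per mole of pelleted actin. Each decay's initial and final anisotropies give θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))]. For each protein I will fit θ(v) = θsat − (θsat − θ0)(1 − v)^n, taking θ0 from actin alone, and call the response cooperative only if that curve clearly beats a line. The controls give no sign of bundling.

My table will show the maximal restriction, θ0 − θsat, beside n, the approximate number of protomers each domain affects. Multiplying them gives the requested comparison at low occupancy.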